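Fosmidomycin assays are meant to show how strongly malaria parasites suffer when they cannot make isoprenoids, a class of essential lipids. Human plasma in the medium weakens the apparent effect, because the parasites salvage a replacement from it, probably geranylgeraniol.

Likewise, a drug that recruits two enzymes to destroy a protein can remain potent when altered to recruit only one, probably because it builds up further in cells and uses the enzyme that remains. In each case, an open route makes the blocked one seem minor.

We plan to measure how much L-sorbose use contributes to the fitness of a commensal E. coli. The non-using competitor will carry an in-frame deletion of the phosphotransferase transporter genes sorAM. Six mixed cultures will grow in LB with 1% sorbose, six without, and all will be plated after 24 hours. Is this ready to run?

The plan equates losing one supply line with losing the supply, which fails wherever another can deliver. Like the salvaging parasite or the altered drug, a sorAM mutant can carry on: it still grows on sorbose, probably through other phosphotransferase systems. The benefit would be underestimated. Unlike plasma lipid, this backup belongs to the cell, so change the construct.

1. Delete the reductase gene sorE in frame, which abolishes growth on sorbose.
2. Follow washed cells on sorbose alone for 72 hours, with parent and no-carbon controls. Check glucose growth and complementation.
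3. Grow the mutant in LB with and without sorbose. It can be inhibited, possibly by accumulated sugar phosphate.
4. If so, titrate the sorbose. Where inhibition persists, report the competition as lost nutrition and sugar sensitivity combined.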